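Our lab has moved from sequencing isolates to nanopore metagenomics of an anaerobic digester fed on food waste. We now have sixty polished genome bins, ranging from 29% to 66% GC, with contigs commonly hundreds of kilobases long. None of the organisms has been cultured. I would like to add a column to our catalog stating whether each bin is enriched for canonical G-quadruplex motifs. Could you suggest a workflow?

Fill that column from a shuffle confined to 1-kb windows. Long metagenomic contigs pose the same difficulty as finished chromosomes: randomizing them end to end destroys G-rich patches, along with the many chance motifs those patches produce. Your low-GC bins are the likeliest to look enriched for this reason.

For each bin, prepare three sets of 1,000 dinucleotide-preserving randomizations, using whole contigs, 1-kb windows and 200-bp windows. Stitch windows back in order within their own contig, then search both strands with one motif definition.

Let O be the real count, M the randomized mean, and b the number of randomizations scoring at least O. Record O, M, log2((O + 0.5)/(M + 0.5)) and p = (b + 1)/1,001. Treat the 200-bp set as a sensitivity check, since it can mask genuine excess.

Next, examine five successive 200-bp intervals on each side of the motifs, excluding motif bases. If runs of three or more guanines are denser there than across the bin, the whole-contig expectation is inadequate. Finally, recheck positives with duplicate motif sequences collapsed.

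Label bins that pass only the whole-contig test as "explained by local composition," which leaves their motifs' function open.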